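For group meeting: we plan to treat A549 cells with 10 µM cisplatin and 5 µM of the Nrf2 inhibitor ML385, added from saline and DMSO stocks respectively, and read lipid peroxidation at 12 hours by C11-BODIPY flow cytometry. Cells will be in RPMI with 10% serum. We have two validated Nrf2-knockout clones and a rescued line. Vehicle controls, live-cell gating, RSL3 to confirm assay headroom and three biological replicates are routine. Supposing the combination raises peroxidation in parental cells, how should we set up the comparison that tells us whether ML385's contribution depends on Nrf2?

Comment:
What we need to isolate is the extra peroxidation that ML385 adds on top of cisplatin, and whether that increment survives without Nrf2. Comparing the combination with vehicle in each line wouldn't do it, because losing Nrf2 will probably change the response to cisplatin itself. The natural test is whether the increment disappears in the knockouts and returns with rescue.

Could it disappear for an unrelated reason? A549 cells have defective KEAP1 and lean heavily on Nrf2, so the knockouts might already oxidise so much probe with cisplatin that nothing more could register. Our RSL3 control answers that, since it shows whether each line can still go higher. Losing the most oxidised cells could also flatten the difference, but 12 hours at 10 µM is early for cisplatin killing, and substantial death would be apparent as we set the live gate.

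There is also the solvent, because DMSO binds platinum and inactivates cisplatin. That matters chiefly in stocks, and ours is in saline. The two meet only after dilution into medium, with DMSO matched across wells, so it shouldn't create a difference between genotypes. Nor should the rescue escape inhibition through being expressed from another promoter, since ML385 acts on the Nrf2 protein. Different expression could change the size of the restored effect, so we needn't demand an exact match to parental cells.

None of this calls for extra experiments. We'll run vehicle, cisplatin, ML385 and the combination in parental cells, both knockouts and the rescue, with all sixteen conditions together in each biological replicate. Using the oxidised-to-reduced probe ratio, we'll calculate combination minus cisplatin within each line and test directly whether that increment differs between genotypes, with ML385 minus vehicle showing how much occurs without cisplatin. Loss in both knockouts and restoration by rescue will mean Nrf2 dependence, while any increment persisting in the knockouts marks an independent component. We can be fairly confident that this layout will resolve a sizeable effect.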